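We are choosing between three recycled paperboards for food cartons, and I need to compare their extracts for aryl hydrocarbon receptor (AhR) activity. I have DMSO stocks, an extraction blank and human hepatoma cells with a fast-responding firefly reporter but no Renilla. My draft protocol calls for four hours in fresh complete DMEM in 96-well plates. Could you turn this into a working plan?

Take the DMEM out of the exposure, because it could bury a weak extract. Light-protected medium can still generate hundreds of times the AhR signal seen in saline, and fetal serum suppresses this too inconsistently to help.

1. Seed normally a day ahead.
2. Dilute extracts, blank, vehicle and a reference agonist in warm PBS lacking calcium and magnesium, all at 0.1% DMSO. Pilot the doses to avoid toxicity and saturation.
3. Prepare a second set in undiluted adult human serum, another low-background fluid.
4. Remove the medium, rinse gently, and apply 100 µL in triplicate, with and without 10 µM CH-223191 to test AhR dependence.
5. After four hours at 37°C, inspect attachment and lyse. Measure viability on a parallel plate.
6. Divide each reading by its own fluid's vehicle mean, and confirm hits by CYP1A1 mRNA.

The boards may swap places between fluids, so consult both before choosing, and distrust narrow gaps. This advice rests on sparse carcinoma-cell data, so track your vehicle signal in both fluids and DMEM across days, including antagonist controls.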